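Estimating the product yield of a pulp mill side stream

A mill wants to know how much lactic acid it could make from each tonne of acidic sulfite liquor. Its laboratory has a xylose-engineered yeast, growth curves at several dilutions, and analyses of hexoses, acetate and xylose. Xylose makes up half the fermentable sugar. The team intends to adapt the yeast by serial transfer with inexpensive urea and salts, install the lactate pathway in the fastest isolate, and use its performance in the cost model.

Product per tonne equals the sugar consumed per tonne multiplied by the yield on that sugar. A host that ignores xylose would forfeit about half the substrate here, so the estimate depends on how the host is evolved.

Yeast takes hexoses first, acetate next and xylose last. With sparse nutrition, growth may end before the last stage, and repeated transfer then probably rewards only survival and a short lag. Well-fed populations grow on into xylose, and some of their descendants can also consume it on cheap supplements.

The main decision is therefore to give most lines, say four of six, 10 g/L yeast extract. The others receive 5 g/L urea, 6 g/L KH₂PO₄, 6.6 g/L K₂SO₄, 0.5 g/L MgSO₄·7H₂O, vitamins and trace elements.

Begin in 10-20% liquor, with 50 mM potassium hydrogen phthalate to restrain the pH rise as acetate disappears. Supply an extra 20 g/L xylose below 30% liquor, and 10 g/L from there to 50%. Inoculate each passage at no more than OD600 0.1, since dense cultures endure inhibitors without adapting. Transfer when growth flattens, verifying that xylose is spent. A line that keeps stopping low with xylose remaining should be branched into yeast extract. Whenever lag and final density cease improving, step toward 90% liquor.

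Next, test isolates from all lines in concentrated liquor with urea and minerals, because some raised on extract grow badly without it. Choose by residual xylose and biomass ahead of lag. Growth in clean xylose medium cannot substitute for this test. Install the pathway, recheck tolerance in case the lag has lengthened, and only then measure consumption and yield for the model.

The supporting evidence is narrow, the split of lines is untested, and nitrogen shortage is not a proven cause, since inoculum and oxygen may also matter. Sugar assays on the mineral lines provide a check. If those lines already exhaust xylose, enrichment may be unnecessary.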